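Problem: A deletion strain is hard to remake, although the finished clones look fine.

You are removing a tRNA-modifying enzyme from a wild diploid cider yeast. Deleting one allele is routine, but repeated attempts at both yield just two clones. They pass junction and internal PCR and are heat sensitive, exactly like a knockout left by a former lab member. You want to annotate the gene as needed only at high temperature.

Possible cause: The clones may have undergone loss of heterozygosity (LOH) over much of a chromosome. Editing can produce this, and a deletion that normally kills may spare just the cells that became homozygous for helpful variants. The old strain faced the same pressure, so its resemblance to yours is no safeguard. Both survival and heat sensitivity could depend on the changed background. The frequency of this problem is not established, and further locus PCR will not diagnose it.

Diagnosis: The decisive check is a genome-wide comparison with the parent and edited controls.

1. Write down how many transformations gave how many nulls. Poor recovery raises suspicion, but readily obtained clones need checking too.
2. Submit both new nulls, the inherited one and the direct parent of each for genome sequencing. Include your one-allele deletions and other edits made with the same reagents.
3. List each parent's heterozygous positions. In its descendants, chart alternate reads divided by total reads at those positions, chromosome by chromosome. A sustained move from around 0.5 to 0 or 1 is LOH. Magnify the region around the deletion, since a tract can span less than a kilobase.
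4. Work out 2 × window depth / median nuclear depth for windows of roughly 500 bases. Copy-neutral LOH stays near two, chromosome loss falls to one, and gains rise above two. Normal coverage alone clears nothing.
5. Note where tracts begin and end and which haplotype each keeps. Clones may favor different homologs overall yet match around the gene. LOH found as often in controls implicates the editing. LOH peculiar to nulls suggests selection, especially with a common haplotype, though a handful can match accidentally.

Action: If the nulls remain heterozygous and show no other worrying changes, annotate the gene as dispensable under the conditions where they grew. If all have long tracts, record only that these altered strains are viable.

To resolve essentiality, delete the native alleles under cover of a repressible copy, confirm heterozygosity, switch that copy off and sequence any survivors. To resolve heat sensitivity, use sequenced partial-function alleles, or return the gene to each null and test the pairs. Restored heat tolerance demonstrates a function in that background only, and does not prove that the original yeast can survive the deletion.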